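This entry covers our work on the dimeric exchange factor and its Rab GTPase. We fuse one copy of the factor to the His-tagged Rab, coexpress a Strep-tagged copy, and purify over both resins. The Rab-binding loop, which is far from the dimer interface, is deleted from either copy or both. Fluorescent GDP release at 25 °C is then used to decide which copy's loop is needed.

1. Run every construct through size exclusion with multiangle light scattering at 25 °C in assay buffer. Rab contacts may hold the assembly together, so deleting the fused copy's loop can release the other copy after purification.
2. Look for free dimer and oversized assemblies. Released copies form wild-type dimers that may act on the Rab and hide the defect.
3. Call a loop dispensable only if its mutant stays active and remains one species of the correct mass. Otherwise, report the rate as belonging to a mixture, however normal it looks.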